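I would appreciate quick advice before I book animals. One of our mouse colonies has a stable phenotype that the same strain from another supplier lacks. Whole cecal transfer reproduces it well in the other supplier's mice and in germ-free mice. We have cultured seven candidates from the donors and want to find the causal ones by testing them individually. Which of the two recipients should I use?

Use mice from the affected colony itself, once an antibiotic has abolished their phenotype. Whole contents carry their own partner species, whereas single isolates may need partners that both your proposed recipients lack. Those partners may survive in treated colony mice.

Confirm that the drug spares part of the community and that suppression lasts through your assay. Then stop it and gavage each isolate daily for eight days. With saline-dosed untreated and antibiotic-only colony mates as controls, calculate (isolate − antibiotic-only) / (untreated − antibiotic-only). Later failure in other recipients does not overturn a hit.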